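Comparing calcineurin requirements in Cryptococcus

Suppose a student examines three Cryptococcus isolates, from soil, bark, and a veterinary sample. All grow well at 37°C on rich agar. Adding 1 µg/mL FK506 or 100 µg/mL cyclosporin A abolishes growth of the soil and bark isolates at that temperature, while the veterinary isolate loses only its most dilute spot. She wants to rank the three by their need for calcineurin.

An inhibitor reveals dependence only to the extent that it disables its target inside the cell. These two drugs must each accumulate and bind a different partner protein, and both can fall short in the same isolate, however well they work in its relatives. The veterinary isolate will therefore probably suffer more from deletion than from treatment.

The student should rank deletion mutants, using two independent catalytic subunit deletions per isolate, ideally complemented at the native locus. She spots fivefold dilutions with and without drugs and reads them after 48 hours at 24°C and 37°C. Without drug, n spots lost relative to the parent represent about a 5^n-fold reduction, after allowance for any 24°C defect. A mutant growing worse than its treated parent points to incomplete inhibition. A drug that further harms the mutant suggests additional targets and may overstate dependence.

Agar can also flatter a mutant, whose lead over other mutants may disappear in liquid. The ranking therefore requires triplicate shaken growth curves at both temperatures for up to 96 hours. Because the supporting evidence is narrow and qualitative, each background must be measured directly.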